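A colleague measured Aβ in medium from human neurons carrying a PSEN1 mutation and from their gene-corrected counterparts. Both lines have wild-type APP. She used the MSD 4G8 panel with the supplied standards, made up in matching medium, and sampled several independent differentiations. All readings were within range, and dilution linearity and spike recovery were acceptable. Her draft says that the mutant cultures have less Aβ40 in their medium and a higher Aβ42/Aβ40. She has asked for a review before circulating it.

Circulate the draft with its interpretation unchanged. Lower Aβ40 in a mutant becomes ambiguous when the peptide itself is altered where an assay antibody binds, as happens with Arctic Aβ and 4G8. Weaker recognition can then resemble lower production. That situation calls for matching synthetic calibrators and a trial of both detectors on real samples, because the position of a substitution does not reveal which kit is more sensitive.

Here the mutation is in presenilin 1, part of the enzyme that cuts APP, and APP itself is wild type. The enzyme can change how much of each peptide is made, but Aβ40 from either line is the same molecule as the Aβ40 standard. The same goes for Aβ42. There is no sequence difference to bias detection, so repeating the work with 6E10 is unnecessary.

Her matched standards, linearity and recovery cover the usual analytical concerns. She should present both concentrations and their ratio, apply her usual normalization for cell content, and treat each differentiation as a replicate.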